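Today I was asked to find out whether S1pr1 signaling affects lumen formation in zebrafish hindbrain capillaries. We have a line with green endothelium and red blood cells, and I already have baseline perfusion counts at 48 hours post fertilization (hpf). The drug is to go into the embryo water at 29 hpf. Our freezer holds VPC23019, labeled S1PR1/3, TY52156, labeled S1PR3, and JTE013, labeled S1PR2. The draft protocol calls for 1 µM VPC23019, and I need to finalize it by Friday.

My first concern is what these compounds block in a fish, because those labels come from mammals. In zebrafish embryos, TY52156 at 100 µM acts selectively on S1pr1. VPC23019 at 50 µM seems to block S1pr1, S1pr2, S1pr3a and S1pr5a, so it cannot identify a subtype. JTE013 at 50 µM does not rescue excess S1pr2, making it a poor way to exclude that receptor. TY52156 is therefore my candidate.

The draft's 1 µM is 50 to 100 times below the working concentrations. Lower doses might work, but I cannot assume they restore mammalian selectivity. These assignments have thin support and no binding measurements behind them, so I will check them.

1. I will confirm which receptors the capillaries express, expecting s1pr1 and s1pr5a with very little s1pr2 or s1pr3b.
2. I will inject one-cell embryos with one zebrafish receptor mRNA per group: 150–300 pg of s1pr1, 20 pg of s1pr2, or 300 pg of s1pr3a or s1pr5a. I will adjust until each phenotype is reproducible.
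3. I will divide every group among the three drugs, at the concentrations above, and vehicle from 5.5 to 24 hpf. Supposedly spared receptors must be included.
4. I will compare the fractions affected and keep the drug and dose that rescue only s1pr1 overexpression. That says nothing about untested receptors.
5. I will treat uninjected embryos from 29 to 48 hpf and count perfused capillaries. I will stop there, since VPC23019 causes brain bleeding when given from 48 to 72 hpf.
6. Vessels may look normal despite successful blockade, so I will include 20 µM IWR-1 over the same window, with and without antagonist. This Wnt inhibitor should leave only about a quarter of capillaries perfused, and an active antagonist should restore lumens.
7. I will confirm the result by transient s1pr1 CRISPR knockout, expecting partial rescue under IWR-1.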